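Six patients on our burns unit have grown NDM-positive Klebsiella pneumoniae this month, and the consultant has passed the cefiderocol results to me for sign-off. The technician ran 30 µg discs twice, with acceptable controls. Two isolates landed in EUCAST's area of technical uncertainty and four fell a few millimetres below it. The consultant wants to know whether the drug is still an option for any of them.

The four look settled, but I cannot sign them out as resistant. With NDM Klebsiella, a zone below the uncertain band often belongs to a susceptible isolate. Agar composition, through iron availability, and disc brand probably contribute, so repeating the same test can simply repeat the error.

All six go out as pending today, and all six get broth microdilution. I need iron-depleted, cation-adjusted Mueller-Hinton broth, an inoculum of 5 × 10⁵ CFU/mL, and 18 ± 2 hours at 35 ± 1°C in air. The endpoint is the first well showing a button below 1 mm or merely faint haze. Provided our table has not changed, 2 mg/L or less is susceptible and anything above is resistant.

I will tell the consultant that cefiderocol has not been ruled out, though I cannot promise susceptibility. The evidence on these disc errors is limited and says nothing about patient outcomes, so I will log each zone beside its broth result and refer some mismatches for checking. With so few isolates, I would go straight to broth next time.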